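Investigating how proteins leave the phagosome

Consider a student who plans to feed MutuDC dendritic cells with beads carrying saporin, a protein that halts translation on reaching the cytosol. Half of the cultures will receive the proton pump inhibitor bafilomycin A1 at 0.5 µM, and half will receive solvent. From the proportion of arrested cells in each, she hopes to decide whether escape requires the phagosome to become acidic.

Inhibiting the pump does not guarantee a neutral compartment. In MutuDCs at this dose, the acid-sensitive dye pHrodo can still brighten slightly and saporin still escapes, whereas the weak base ammonium chloride abolishes the arrest. Because laboratories disagree, the student should examine her own cultures.

She should add an ammonium chloride arm, starting at the lowest concentration that flattens the pHrodo signal, and verify cargo release and reporter function at that dose. In every arm she should follow single-bead cells throughout the assay, using ionophore-clamped standards that distinguish neutrality from about pH 6.5. A saporin titration will show how much inhibition could go unnoticed.

Is this certain to settle the question? No. The second drug guards against a premature claim, but why it blocks the readout is unsettled. It may remove a mild acid trigger, or act through swelling, trafficking or reduced release from beads.

The measured pH therefore governs her claim. She should call acidification dispensable, within assay sensitivity, if escape continues at verified neutrality, and rule out only a need for strong acidification if it continues with a mild drop.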